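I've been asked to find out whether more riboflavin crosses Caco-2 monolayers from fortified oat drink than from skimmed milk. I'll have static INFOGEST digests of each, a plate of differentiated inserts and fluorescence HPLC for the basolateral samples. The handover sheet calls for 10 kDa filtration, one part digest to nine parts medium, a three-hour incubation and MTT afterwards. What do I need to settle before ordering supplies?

I need 3 kDa filters and resistance electrodes. The sheet's preparation weakens Caco-2 barriers within 2–4 hours, and MTT usually misses it, so I could mistake leaking riboflavin for absorption. I'll filter at 3 kDa, still dilute 1:10, and assay riboflavin before and after filtering. Since outcomes vary by lab and certain foods fail regardless, each drink gets tested on our monolayers. I'll divide transepithelial resistance at 90 and 180 minutes by its starting value, then by the medium-only ratio. I'll trust transport only where both figures and viability are at least 80% of control.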